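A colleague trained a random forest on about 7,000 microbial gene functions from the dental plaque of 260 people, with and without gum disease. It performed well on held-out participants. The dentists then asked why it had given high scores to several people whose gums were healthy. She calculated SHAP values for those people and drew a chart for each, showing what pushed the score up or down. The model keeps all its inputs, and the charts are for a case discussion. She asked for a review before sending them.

Data like these arise when plaque DNA is sequenced and the reads are assigned to functions. Genes carried by the same organism vary together, so a forest has many nearly interchangeable inputs.

That becomes troublesome when rankings are cut at a knee in several splits and only features passing every time are retained. Small rank changes can then empty the list, and Gini importance averaged over about 20 forests may be steadier than SHAP. Reports differ, so anyone building such a list should try both on the same splits.

Here, however, every input stays in the model, and the question concerns particular predictions. There is no cutoff for a function to miss. SHAP suits this purpose because a person's contributions, added to the baseline, equal that person's score. Gini importance describes the whole forest and cannot explain an individual result.

She should confirm that the contributions add up, note that correlated functions can share credit, and caption the charts as explanations of the model without implying causation. Then she can send them.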